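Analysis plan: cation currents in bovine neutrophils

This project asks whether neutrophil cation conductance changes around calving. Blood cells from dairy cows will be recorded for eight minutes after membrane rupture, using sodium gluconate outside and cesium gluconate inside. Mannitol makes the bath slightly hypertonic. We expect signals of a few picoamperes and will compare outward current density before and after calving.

Chloride replacement and mild hypertonicity are the customary safeguards, but they can leave anion current in the measurement. In mouse and human neutrophils, dialysis opens LRRC8A channels without swelling, and gluconate passes through them. We will therefore record with 100 µM NPPB throughout, after confirming in amphotericin perforated patch that it spares our cation current. Cattle may differ, so pilot cells will be switched to a chloride bath, with and without NPPB, matching free divalents and correcting junction potentials. A rise in outward current will reveal unblocked anion conductance.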